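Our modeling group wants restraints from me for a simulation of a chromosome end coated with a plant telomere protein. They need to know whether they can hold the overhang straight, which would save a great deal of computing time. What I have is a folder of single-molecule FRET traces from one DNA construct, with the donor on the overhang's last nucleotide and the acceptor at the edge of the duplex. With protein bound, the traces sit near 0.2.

Holding the overhang straight would forbid looping in every simulation, and my traces cannot justify that. They constrain one distance. The tip could visit the duplex farther along, or on its far face, while staying fairly distant from my acceptor. Because E = 1/[1 + (r/R0)^6] falls steeply as separation r passes the Förster radius R0, such visits might barely register.

Before sending restraints, I will keep the donor fixed and compare the junction acceptor with acceptors roughly four and eight base pairs in. Each needs its own bare and bound baselines under matched conditions, and hundreds of traces inspected at 100 ms per frame or faster. Any excursions must survive washout and be independent of protein concentration, with binding resistant to competitor DNA.

If one position reveals large excursions, the model must allow looping toward roughly that region. If all stay low, an extended model is better supported. Meanwhile, the modelers get only a loose tip-to-junction restraint, with a note that the rest of the geometry is undetermined.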